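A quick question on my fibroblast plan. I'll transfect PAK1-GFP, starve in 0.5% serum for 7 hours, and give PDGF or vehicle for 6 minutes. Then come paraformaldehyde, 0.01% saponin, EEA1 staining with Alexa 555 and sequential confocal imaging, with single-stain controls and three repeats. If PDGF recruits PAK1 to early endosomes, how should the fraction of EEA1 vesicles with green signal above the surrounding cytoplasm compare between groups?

What I am really counting is green light at an EEA1 spot that exceeds the green light around it, so I want to know what could produce that without PAK1 being recruited.

My first thought is the GFP itself. On its own, though, GFP spreads through the cytosol and nucleus and has no particular affinity for early endosomes. It is also present in both groups. To fake the result, it would have to move onto endosomes within six minutes specifically in response to PDGF, which is implausible. A GFP-only transfection would document that, but I would not expect it to change the reading.

Then I wonder about shape. PDGF causes ruffling, and a vesicle under a thick, PAK1-rich ruffle could look green by coincidence. Confocal sectioning and comparison with the immediately surrounding cytoplasm remove much of this, because a broad patch raises both measurements. It could affect some peripheral vesicles, but is unlikely to produce many green spots centred on EEA1. Red signal leaking into the green channel is already covered by sequential imaging and the single stains.

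Could the processing hide a real signal? Saponin can let loosely bound protein escape from unfixed cells, but here the paraformaldehyde comes first, and 0.01% is gentle. GFP fluorescence and endosome-associated protein should both survive well enough.

If there were no recruitment, I would see mostly diffuse green around the vesicles, with a similar background fraction scoring positive in both groups. If PDGF does recruit PAK1, I expect a higher fraction of green-positive EEA1 vesicles with PDGF than with vehicle. Seven hours in low serum should keep the baseline low, though not zero, and six minutes is a reasonable time to catch early endocytic signalling. I would score the fraction per cell, using one threshold and cells of similar, modest expression, and go ahead as planned.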